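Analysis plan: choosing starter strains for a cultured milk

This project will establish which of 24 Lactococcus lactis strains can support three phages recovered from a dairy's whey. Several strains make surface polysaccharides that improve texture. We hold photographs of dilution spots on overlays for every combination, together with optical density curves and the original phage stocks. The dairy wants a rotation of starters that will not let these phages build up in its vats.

**Initial sorting.** Combinations with discrete plaques will count as productive and need no further testing. Blank spots and clearing alone will go to serial broth culture. In Acinetobacter baumannii, such results can conceal replication in liquid, even when growth looks normal. Whether these starters behave likewise is uncertain, and agar is the more sensitive test in some species.

**Counting strain.** Before anything else, each phage will be assigned a strain on which it forms countable plaques. All its samples will be titred there, because the starter under test may never display progeny. Without such a strain, negatives will be reported as uninformative.

**Cultures.** Overnight starters will be diluted 1:100 into three 6 ml cultures containing about 10^4 PFU/ml. To suit lactococci, we will use static M17 with sugar and calcium at 30°C. Cultures will run for 72 hours, with 1:100 transfers at 24 and 48 hours. Samples taken before each transfer and at 72 hours will be filtered and titred.

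**Controls.** A known host will confirm that the phage can multiply under these conditions. Phage in sterile medium will measure carryover. Each starter without phage will expose prophages or bacteriocins acting on the counting strain.

**Decision rule.** Input alone can contribute no more than 10^4/100^k PFU/ml after k transfers, or 1 PFU/ml at the end. The detection limit for 5 µl is 200 PFU/ml. Titres that remain detectable and well above carryover, with clean controls, will be scored "replicates in liquid". Loss of phage despite amplification on the known host will be scored "no infection detected". Delayed or single-tube amplification may indicate mutants and will be retested from the original stock.

**Reporting.** Overlay, broth and growth results will appear separately, with the fraction of overlay negatives that supported replication. Any starter that amplifies a phage will be flagged for the dairy, however healthy its growth curve.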